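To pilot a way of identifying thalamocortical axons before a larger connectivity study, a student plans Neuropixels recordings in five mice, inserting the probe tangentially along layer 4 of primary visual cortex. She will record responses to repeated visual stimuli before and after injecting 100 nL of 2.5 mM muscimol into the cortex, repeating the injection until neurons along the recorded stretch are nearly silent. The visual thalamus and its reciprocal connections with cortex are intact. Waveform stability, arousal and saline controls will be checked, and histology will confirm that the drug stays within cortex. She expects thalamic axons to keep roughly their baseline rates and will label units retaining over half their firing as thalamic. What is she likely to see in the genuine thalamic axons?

The spikes in a genuine thalamic axon begin in the thalamus, so the first concern is muscimol reaching the cell bodies. Repeated injections make that possible, but the histology addresses it. Changes in arousal and displacement by the injected volume are likewise covered by the monitoring and saline controls.

At the recording site, muscimol could alter terminal excitability or remove postsynaptic components of the extracellular waveform, causing the sorter to lose a unit that is still firing. The waveform checks should flag this, and propagating axonal spikes should generally be much more resistant than cortical somatic firing.

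The remaining assumption is that a thalamus untouched by the drug will fire as before. Each injection delivers 250 picomoles, which would still be 250 micromolar if spread through a whole microlitre, far above what is needed to activate GABA-A receptors. Layer 6 lies only a few hundred micrometres below the probe. Dosing until a long stretch of layer 4 is nearly silent will therefore very probably silence the underlying corticothalamic neurons too. Their feedback is retinotopically aligned, so it is withdrawn from the very relay cells whose axons she is recording. Histology could show perfect confinement to cortex while this happens.

Those relay cells keep their retinal input, so they should remain visually responsive. However, they lose direct cortical excitation, along with some inhibition routed through the reticular nucleus and local interneurons. The balance will depend on the cell, stimulus and brain state, and some may hold steady or increase. Where feedback helps keep a cell near threshold, extensive and prolonged silencing could markedly reduce the fraction of retinal inputs that produce spikes, although labs disagree on whether silencing cortex lowers thalamic firing. Nothing in the design guarantees that half the firing survives, and saline cannot test this because it leaves feedback working.

She is therefore likely to see axons that remain stimulus-locked but depart from baseline, with substantial reductions a real prospect and some genuine axons at risk of falling below her cutoff. She should drop the 50% rule as the defining test. In this pilot, she should identify axons independently by short-latency, low-jitter responses to thalamic stimulation, then measure how much firing those units retain under muscimol.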